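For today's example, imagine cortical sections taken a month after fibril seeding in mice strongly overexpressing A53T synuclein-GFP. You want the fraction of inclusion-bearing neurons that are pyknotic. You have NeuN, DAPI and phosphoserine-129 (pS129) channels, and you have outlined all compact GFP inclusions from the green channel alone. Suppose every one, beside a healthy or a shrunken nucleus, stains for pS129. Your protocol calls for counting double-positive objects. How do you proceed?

Look first at what the rule would throw away. In this kind of cortex, insisting on pS129 may underestimate death when some GFP inclusions lack the stain and those cells are disproportionately pyknotic. But you outlined your inclusions independently, and all of them stain, even in shrunken cells. The excluded share is zero, so both definitions select exactly the same neurons. Follow your protocol, then. For each mouse, divide the pyknotic NeuN-positive cells with double-positive inclusions by all NeuN-positive cells with such inclusions, and report that fraction.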